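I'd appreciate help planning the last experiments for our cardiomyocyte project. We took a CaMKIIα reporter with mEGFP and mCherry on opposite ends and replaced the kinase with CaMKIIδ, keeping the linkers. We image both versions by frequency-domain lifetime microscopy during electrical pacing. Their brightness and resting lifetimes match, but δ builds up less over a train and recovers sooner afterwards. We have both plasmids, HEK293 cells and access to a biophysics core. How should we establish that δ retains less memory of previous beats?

First establish that both reporters form holoenzymes. CaMKII remembers earlier beats through phosphorylation between adjacent subunits, so poor assembly could explain both observations. Matching resting lifetimes cannot exclude this, and rescaling cannot repair it. A layout tolerated by α appears to disrupt assembly in the β sensor Green Camuiβ. That evidence comes from cell-line lysate and does not settle what δ does in myocytes, where native subunits might help.

1. Give sizing priority. Express each reporter, and each isoform carrying only mEGFP, separately in HEK293 cells for two days. Sonicate in buffered saline, ultracentrifuge, and run the supernatants over Superose 6, detecting fluorescence with 475 nm excitation and 507 nm emission. Holoenzymes should elute near their singly tagged reference. Compare that peak's area with any later peaks, and exclude cleavage on a denaturing gel.

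2. Examine the lysates by fluorescence correlation spectroscopy alongside a monomeric control. Fit G(t) = G(0)/[(1 + t/T)√(1 + (w/z)²t/T)], where T is the diffusion time and w and z are the lateral and axial focal radii measured with beads. With two-photon excitation, D = w²/(8T). Expect around 10 µm²/s for holoenzymes and 60 µm²/s for truncated monomers, but rely on your controls. One fitted value can conceal a mixture. Coexpress increasing proportions of untagged kinase to probe coassembly.

3. Pace cells expressing mutant reporters. Disabling calmodulin binding should eliminate the response. Removing the autophosphorylation site, with T286A in α or T287A in δ, should speed recovery. If δ already recovers like its mutant, it may lack sustained activity.

4. If assembly is poor, change the linkers, move a tag or supply untagged δ, then repeat both sizing and pacing. A gap that closes as assembly recovers points to an artefact, while one that persists supports your interpretation. Calibrate amplitudes separately.

Until then, describe a difference between reporters and name assembly as a possible cause.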